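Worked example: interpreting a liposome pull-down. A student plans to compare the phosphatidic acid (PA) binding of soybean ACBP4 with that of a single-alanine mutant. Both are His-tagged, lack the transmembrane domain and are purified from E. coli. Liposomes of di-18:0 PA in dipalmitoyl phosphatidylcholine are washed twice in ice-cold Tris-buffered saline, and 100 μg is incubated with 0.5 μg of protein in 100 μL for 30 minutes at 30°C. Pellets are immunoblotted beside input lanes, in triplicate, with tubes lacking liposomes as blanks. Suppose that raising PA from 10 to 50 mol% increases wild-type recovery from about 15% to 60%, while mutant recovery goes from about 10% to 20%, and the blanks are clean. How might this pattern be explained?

A liposome pull-down recovers protein that stays attached to sedimenting vesicles, and comparison with the input gives the fraction bound. The clean blanks show that neither protein pellets appreciably by itself. Lipid is in roughly ten-thousandfold molar excess, so the proteins are not running out of membrane surface.

The vesicles also contain phosphatidylcholine (PC), so could the protein be binding that instead? Raising PA from 10 to 50 mol% lowers PC from 90 to 50 mol%. If PC drove binding, recovery should fall or stay level, yet wild-type recovery quadruples. PC might account for some of the 10 to 15% recovered at low PA, but it cannot explain the rise or the widening gap between the proteins.

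Wild-type ACBP4 therefore binds these membranes in a PA-dependent way, and the substitution substantially weakens that binding. The extra PA adds 45 percentage points to wild-type recovery and only 10 to mutant recovery, leaving a threefold difference at 50 mol%. The replaced residue contributes to PA binding, either by contacting the lipid or by supporting the structure that does.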